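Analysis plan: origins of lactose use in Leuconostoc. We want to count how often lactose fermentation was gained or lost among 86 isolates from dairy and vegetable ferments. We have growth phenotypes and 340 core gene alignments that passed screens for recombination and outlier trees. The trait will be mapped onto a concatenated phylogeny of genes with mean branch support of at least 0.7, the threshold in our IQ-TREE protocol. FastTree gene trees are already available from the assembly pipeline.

FastTree's SH-like supports tend to run much higher than IQ-TREE's SH-aLRT supports, even on a common scale. Applying 0.7 to the existing trees could admit nearly every gene where IQ-TREE might admit half. Our counts would then rest on an essentially unfiltered phylogeny.

We will therefore rebuild the gene trees, one per core, with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Each gene's score will be its mean internal branch support, zeros included, divided by 100. We will inspect the score distribution and retain genes reaching 0.7.

The retained genes will be concatenated and analysed in IQ-TREE with model selection and several independent searches. Because support filtering is not established to improve species-tree accuracy, we will also build a tree from all 340 genes and reconstruct lactose use on both. Gains or losses found on only one tree will be reported as uncertain, and agreement will carry little weight if few genes were removed. The report will give the program, models, cutoff and fraction retained.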